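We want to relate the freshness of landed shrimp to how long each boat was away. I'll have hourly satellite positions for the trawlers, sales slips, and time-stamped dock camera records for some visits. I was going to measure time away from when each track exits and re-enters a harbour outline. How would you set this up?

Check your outlines against the camera times first, because one missed call joins two trips. Among North Pacific pollock vessels reporting half-hourly, roughly one trip in eight can lack an in-port position at one end, but shrimpers may differ.

Keep the outlines if they catch nearly all calls and durations agree within two hours, allowing for dock travel. If errors fall in long silences, infer calls from harbour-specific distance, speed and gap length, fill missing end ports from slips, and add dock travel time. Otherwise, fix the zones or sample brief stops more often.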